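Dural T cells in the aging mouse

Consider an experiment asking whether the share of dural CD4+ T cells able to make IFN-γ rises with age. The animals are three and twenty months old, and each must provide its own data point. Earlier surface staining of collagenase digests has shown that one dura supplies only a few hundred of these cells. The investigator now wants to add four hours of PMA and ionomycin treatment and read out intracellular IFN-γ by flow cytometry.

Stimulate each dura while it is still whole, and digest it afterwards. Give the tissue four hours at 37°C in medium containing PMA, ionomycin and brefeldin A, then release the cells with collagenase D and DNase I and stain them. The conventional sequence, in which a digested suspension is stimulated, reportedly leaves substantially fewer cells alive. With so few to begin with, losses make percentages noisier and, if selective, could bias them. This advantage is one laboratory's unquantified observation, so first compare viability and live counts under both sequences in a few matched duras.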